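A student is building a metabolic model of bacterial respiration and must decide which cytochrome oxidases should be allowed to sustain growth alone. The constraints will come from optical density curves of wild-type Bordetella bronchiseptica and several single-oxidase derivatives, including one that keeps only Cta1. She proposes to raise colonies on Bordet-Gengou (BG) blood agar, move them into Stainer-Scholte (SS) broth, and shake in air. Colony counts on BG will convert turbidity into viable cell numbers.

Put every strain through SS agar before collecting any curves for the model.

**1. What error does this keep out of the model?**

It keeps out a false zero. The Cta1-only derivative can fail completely in SS broth when its inoculum comes from BG. The student would then enter Cta1 as unable to sustain growth, and every prediction resting on that constraint would inherit the mistake. In fact, the strain grows in this broth after a passage on SS agar, reaching approximately the wild-type rate under her conditions. Extra replicates from BG would offer little protection, since they would all share the same unreliable start.

**2. How should she obtain the growth rates?**

She should streak the stocks on BG with 6% defibrinated sheep blood and incubate at 37°C, allowing no less than 72 hours for the Cta1-only strain. Next she should restreak each on SS agar at 37°C and wait for colonies large enough to pick. These go into supplemented SS broth for 18 hours at 37°C. She can then dilute each starter to an OD600 of 0.1, shake at 37°C, and take the rate from the straight portion of a plot of ln(OD600) against time. Strains that start readily get the SS plate too, so that the comparison does not mix genotype with culture history.

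**3. Once the curves look normal, can she handle the counts as she would for wild type?**

No. The Cta1-only strain can still form colonies slowly on BG after thriving in liquid. Counting at the customary 48 hours could miss colonies and distort her conversion from turbidity to cell number. She should count after at least 72 hours, and constrain the model with those counts and the rates from cultures begun on SS agar.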